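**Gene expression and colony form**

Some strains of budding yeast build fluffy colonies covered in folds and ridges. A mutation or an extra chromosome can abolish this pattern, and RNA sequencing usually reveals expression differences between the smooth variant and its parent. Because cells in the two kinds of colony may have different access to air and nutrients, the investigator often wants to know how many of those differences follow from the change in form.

Answering this requires a control that removes structure while disturbing little else. Deleting the adhesin gene FLO11 seems suitable, yet it alters many genes, including the upstream regulators TEC1 and MGA1. It can therefore resemble a variant that represses FLO11 without shape being responsible. A similarly smooth mutant that preserves FLO11 expression, such as cis3Δ, may change roughly a tenth as many genes or fewer.

Construct both deletions in the parent, with two independent isolates each, and sequence them beside the parent and variant. Calculate log2 fold changes against the parent, omitting any extra chromosome from normalization. For a haploid's duplicated chromosome, subtract one.

Estimate the morphology effect from the equally smooth mutant that responds least, since a true consequence of smoothness should occur in them all. Compare magnitudes among the strongest responders. If the variant represses FLO11, describe changes shared only with flo11Δ as consistent with reduced Flo11.

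Signaling by Flo11 remains an inference, and the evidence comes from one background on rich medium. Always confirm smoothness and retained FLO11 expression in your own control.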